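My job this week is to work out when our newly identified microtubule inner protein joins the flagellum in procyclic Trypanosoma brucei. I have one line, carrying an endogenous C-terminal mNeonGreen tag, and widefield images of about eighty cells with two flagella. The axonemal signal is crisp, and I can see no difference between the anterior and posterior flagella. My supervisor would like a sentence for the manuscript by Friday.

Matching flagella arise when a protein enters during assembly, but also when C-terminal tagging lets a late protein in prematurely, perhaps through altered interactions or loss of its regulatory 3′ untranslated region. Localisation looks right either way. That artefact is sparsely documented, so I must check directly.

I will put mNeonGreen on the N-terminus, preserving that region, and compare posterior/anterior ratios of background-corrected brightness per micrometre. Values near one in both lines support early entry. Lower N-terminal values call for antibody staining of untagged cells. Friday's sentence will describe only the fusion.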